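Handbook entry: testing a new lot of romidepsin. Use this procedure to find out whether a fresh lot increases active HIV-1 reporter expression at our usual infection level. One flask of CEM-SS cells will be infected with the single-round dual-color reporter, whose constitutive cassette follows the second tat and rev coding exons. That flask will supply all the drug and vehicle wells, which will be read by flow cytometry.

1. Use the usual reporter. Cassettes between the tat/rev exons can deplete Tat and Rev and mimic latency. Because labs' results differ, those designs need an RNA check against their parent, but ours already sits downstream.
2. Infect at one dose. Higher inocula can reduce latency, but wells drawn from one flask are already matched for infection.
3. Treat drug and vehicle wells together, so exposure times agree.
4. Calculate the active fraction of infected cells in each well, and call the lot active if it consistently exceeds vehicle.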